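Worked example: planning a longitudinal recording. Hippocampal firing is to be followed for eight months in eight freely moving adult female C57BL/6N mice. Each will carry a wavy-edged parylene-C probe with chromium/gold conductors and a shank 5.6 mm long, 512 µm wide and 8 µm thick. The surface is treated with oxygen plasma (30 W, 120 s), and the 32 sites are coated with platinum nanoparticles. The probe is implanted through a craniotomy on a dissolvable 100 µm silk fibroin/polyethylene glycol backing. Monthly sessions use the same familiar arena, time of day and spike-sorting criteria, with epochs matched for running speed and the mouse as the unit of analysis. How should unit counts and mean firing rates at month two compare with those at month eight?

Unit counts and mean firing rates should be broadly similar at months two and eight, with some session-to-session scatter and perhaps a modest loss of units.

A large decline could occur if the probe kept provoking scarring and neuron loss near its sites. That continuing reaction is driven largely by a stiff implant rubbing against moving tissue. Here the backing dissolves early, leaving 8 µm of inert parylene, which bends orders of magnitude more easily than a typical silicon shank. Inserting a 512 µm wide probe does injure tissue, but that response mostly settles within several weeks. Any thin glial sheath is therefore already present at month two and is shared by both time points.

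Matching the arena, hour and running speed removes the main behavioural causes of rate changes, and six months of adulthood should bring little shift in average firing. Calculate each mouse's change in yield and rate, and report the eight paired differences with confidence intervals. These describe the sampled population, whose individual neurons may differ between sessions.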